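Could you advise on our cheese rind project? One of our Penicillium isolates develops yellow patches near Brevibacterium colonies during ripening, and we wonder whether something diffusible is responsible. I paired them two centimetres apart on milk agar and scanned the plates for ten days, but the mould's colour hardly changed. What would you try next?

I would make the mould grow much more thinly. Milk agar, and even minimal agar, supports heavy growth that can obscure induction, possibly by diluting the signal among more cells.

Prepare salts agar lacking added carbon and nitrogen. Embed two small, separate discs of milk agar, one for each organism, and inspect the fine hyphae extending towards the bacterium before contact. I am extrapolating from one unrelated pairing, so verify that your mould alone leaves its disc and stays pale. A positive plate would still leave open what happens on cheese.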